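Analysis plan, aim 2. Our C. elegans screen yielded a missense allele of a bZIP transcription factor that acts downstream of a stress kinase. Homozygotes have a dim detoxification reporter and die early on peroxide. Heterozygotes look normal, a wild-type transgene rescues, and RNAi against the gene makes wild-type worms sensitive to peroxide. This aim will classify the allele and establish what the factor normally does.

These observations fit loss of function, but they also fit a repressor-activator switch stuck repressing, since both defects impair survival. We will therefore knock down the gene in the mutant itself, alongside wild type and empty-vector controls, verify depletion, and score fluorescence separately from survival. If the mutant brightens, its protein is actively causing the defect, indicating a gain of function despite recessiveness and rescue. We will infer the factor's normal role from null alleles, measuring endogenous targets with and without peroxide. Until then, the allele will remain unclassified.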